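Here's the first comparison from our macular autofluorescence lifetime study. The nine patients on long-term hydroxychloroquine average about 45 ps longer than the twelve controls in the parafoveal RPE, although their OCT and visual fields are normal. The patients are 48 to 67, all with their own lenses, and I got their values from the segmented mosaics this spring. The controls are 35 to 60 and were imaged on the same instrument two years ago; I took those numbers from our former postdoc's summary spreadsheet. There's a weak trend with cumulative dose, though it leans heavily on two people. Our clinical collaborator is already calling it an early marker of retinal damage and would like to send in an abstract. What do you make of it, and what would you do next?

I wouldn't call it a marker yet, because 45 ps could easily come from differences between the groups that have nothing to do with the drug.

- The analysis is my first suspect. If you fitted one pooled decay per cell and the postdoc used pixel kernels, that alone could make your patients read longer, possibly because pooling captures the sparse slow tail. The offset varies with photon count and fitting method and doesn't always appear, so measure it by running both methods on the same recordings. The spreadsheet could also use another region, spectral channel, fit model or lifetime weighting. Find the raw control files and run both groups through your pipeline, blinded.
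- Age is a close second. Your patients are older, and fundus lifetimes lengthen with age, through both the RPE and lens fluorescence (less so with adaptive optics). Plot lifetime against age and compare the overlapping 48 to 60 range.
- The instrument may have drifted over two years. Check calibration and service records, and rescan three or four original controls.

Ask how the controls were fitted today, then reprocess and do the age plot. If the raw files are gone or the rescans disagree, you need new age-matched controls, interleaved with patients. Use one value per person, and compare the parafovea with a less vulnerable region in the same eye, since a localised change would be more persuasive.

I'd give the dose trend little weight, as it rests on two people and dose often tracks age. Ask your collaborator to wait for the reanalysis. If the difference survives, submit it as a preliminary association with hydroxychloroquine use. Showing early damage would take follow-up linking it to later OCT or field changes.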